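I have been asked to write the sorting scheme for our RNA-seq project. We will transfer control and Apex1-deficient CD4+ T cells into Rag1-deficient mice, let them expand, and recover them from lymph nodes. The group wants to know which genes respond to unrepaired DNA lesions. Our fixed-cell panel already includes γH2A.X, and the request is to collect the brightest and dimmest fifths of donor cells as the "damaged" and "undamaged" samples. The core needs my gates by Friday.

First I need to work out who would land in each tube. Normal proliferating T cells are bright for γH2A.X, which reflects kinase signaling at breaks and stressed forks. Apex1 cuts the backbone at abasic sites, so without it those sites can accumulate while plausibly generating little signal. The mutants also cycle less and die more. I therefore expect wild-type above knockout, and my "damaged" tube would be enriched for healthy controls. The gene list could come out backwards.

I will sort by genotype and division number instead, and justify the labels this way:

1. I will record my predictions for the knockout: less γH2A.X, fewer divisions, more abasic sites and more apoptosis.
2. I will stain naive and activated wild-type cells to see how bright healthy cells get.
3. I will co-transfer equal numbers of congenically marked, dye-labeled cells. Around days five to nine, I will divide knockout intensity by wild-type intensity in each mouse, expecting less than one.
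4. I will repeat that within matched division and DNA-content gates. A vanishing gap points to reduced cycling, while a remaining gap makes reduced repair signaling more plausible.
5. I will sort a parallel cohort on day four or five and measure abasic sites with an aldehyde-reactive probe. The excess should be greatest beyond two divisions. This assay decides which samples I call damaged.
6. I will stain for cleaved caspase-3 and annexin V around day five. Dim cells with many lesions and increased death indicate failed repair.
7. I will re-express Apex1. Full-length and redox-dead versions should restore division and clear lesions, and the endonuclease-dead version should fail.

The evidence for this direction is thin, findings differ between labs, and nobody should read my gates as separating lost incision from selective death. I will check the ratio and lesion counts in a pilot before we pay for libraries.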